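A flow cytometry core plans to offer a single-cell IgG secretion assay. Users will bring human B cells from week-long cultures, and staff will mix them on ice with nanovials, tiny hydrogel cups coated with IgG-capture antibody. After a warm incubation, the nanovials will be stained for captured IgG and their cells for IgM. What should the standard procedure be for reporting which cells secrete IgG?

A nanovial's signal comes from antibody that binds IgG whichever cell released it, and during loading every nanovial shares one liquid. Even on ice, nanovials holding IgM-positive cultured human B cells acquire false IgG signal, and ordinary washes do not strip captured IgG.

Why does this happen in the cold? Stray IgG, released on ice or carried over from culture, is the likely source, although cross-reactive binding is possible. The procedure does not depend on the answer, because soluble anti-IgG reduces the signal.

Add this blocker before the cells meet the nanovials, using 5 µL to bring 244,000 cells in 50 µL to 25 µg/mL. Without washing, mix on ice with about 1.4 nanovials per cell, add 1 mL of biotin-free medium, and leave undisturbed for one hour. Rinse on a strainer twice with 1 mL of wash buffer, since leftover blocker could compete for real secretion. Rotate in warm, blocker-free medium for 30 minutes at 37 °C, then stain on ice. Expect some background to remain, and score secretors against each user's own IgM-positive cells.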